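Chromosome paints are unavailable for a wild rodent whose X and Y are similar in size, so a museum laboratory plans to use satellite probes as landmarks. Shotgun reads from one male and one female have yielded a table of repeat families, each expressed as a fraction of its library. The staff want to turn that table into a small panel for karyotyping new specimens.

A panel drawn quickly from the highest male/female ratios could include autosomal variants and omit the clearest landmarks. Reads sample every copy of a family, so a male contributes A_male + X + Y and a female A_female + 2X, with A denoting autosomal copies. Dividing and subtracting 1 gives:

R − 1 = [(Y − X) + (A_male − A_female)] / (A_female + 2X).

Three things follow. A large autosomal denominator conceals Y enrichment. An autosomal difference enters the numerator exactly as Y enrichment does, so demanding a large excess cannot exclude it. Position never appears, so differently placed arrays can give R = 1.

Hence reserve at least half the panel regardless of R. Take families sex-linked in relatives, then those clustering with ribosomal DNA, then highly and moderately abundant tandem families. Give the remainder to families with R ≥ 2, no female reads or R < 0.75, most abundant first, retaining rare, strongly male-biased ones as potential Y-exclusive probes.

The algebra does not fix that split, and evidence for it is limited. Verify signal positions and intensities in several animals of each sex.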